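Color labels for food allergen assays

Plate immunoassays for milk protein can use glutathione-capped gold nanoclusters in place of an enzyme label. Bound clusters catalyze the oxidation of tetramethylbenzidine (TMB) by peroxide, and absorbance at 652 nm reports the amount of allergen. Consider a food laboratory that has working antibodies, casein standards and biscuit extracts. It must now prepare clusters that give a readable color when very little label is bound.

The customary preparation heats gold salt and glutathione at their natural pH of about 2, which forfeits most of the catalytic activity. Instead, add NaOH to about pH 10 before heating at 70 °C for 24 hours. The resulting clusters have similar size and ligand content but oxidize TMB around 30 times faster. Develop the plate near pH 3, because the color reaction still favors acid. The evidence is narrow, and finished assays generally gain less, so compare casein calibrations using labels made both ways at equal gold loading.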